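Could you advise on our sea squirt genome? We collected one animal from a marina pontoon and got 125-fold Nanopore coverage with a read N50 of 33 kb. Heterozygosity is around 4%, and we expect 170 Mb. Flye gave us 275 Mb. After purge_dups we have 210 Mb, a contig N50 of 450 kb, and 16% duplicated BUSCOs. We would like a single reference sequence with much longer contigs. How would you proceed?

The usual move is another purge, but deleting contigs cannot mend breaks caused by divergent alleles. Remove the reads instead. Align them with LAST and last-split to the full draft, including the flagged haplotigs. Discard those assigned to haplotigs, keep all others, and rerun Flye from scratch. Repeat until purge_dups flags nothing, resetting its cutoffs each time because filtered regions drop to half depth. Then polish whichever round best combines contiguity and low BUSCO duplication without losing completeness, even an early one. Evidence is limited, so compare it with your 210 Mb version.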